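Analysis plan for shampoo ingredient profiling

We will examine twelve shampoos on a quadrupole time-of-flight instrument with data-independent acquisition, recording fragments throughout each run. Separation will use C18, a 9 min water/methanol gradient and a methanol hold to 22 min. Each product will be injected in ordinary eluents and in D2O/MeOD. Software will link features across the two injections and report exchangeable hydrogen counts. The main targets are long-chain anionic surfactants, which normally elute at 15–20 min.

For every feature in the hold, partners will be sought from 7 min to beyond its normal time, starting at 9–12 min. Surfactants with a polar head and long apolar tail can elute up to about 10 min earlier in deuterated eluents, sharpening near the gradient's end, so routine alignment could leave them unpaired despite continuous acquisition. Gradient features will start at ±0.4 min. As evidence across columns is lacking, late surfactant standards run in both eluents will set the final limits. Accurate mass, fragments and consistent homologue movement will confirm each link.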